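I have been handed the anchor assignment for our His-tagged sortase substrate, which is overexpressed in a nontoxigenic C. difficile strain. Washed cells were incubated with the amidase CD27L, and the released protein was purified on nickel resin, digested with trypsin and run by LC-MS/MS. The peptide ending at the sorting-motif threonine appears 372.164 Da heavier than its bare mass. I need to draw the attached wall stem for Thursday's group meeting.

That increment is one Ala (71.0371), one Glu (129.0426) and one meso-diaminopimelate, or mDAP (172.0848). An amidase should leave L-Ala first, so I am tempted to draw an ordinary tripeptide. But stems released from intact cells by CD27L can lack L-Ala, and a tetrapeptide trimmed that way has exactly the same formula. My alanine is more likely the C-terminal D-Ala.

The fragments must decide. If Glu comes first, I should see a loss of 129.043 Da with Ala retained, leaving y ions shifted by 243.122 Da. A loss of 89.048 Da would put Ala at a C terminus. An untrimmed tripeptide should instead lose 71.037 and 200.080 Da. I want several agreeing ions that the protein's own residues cannot explain.

Next I will check the attachment through threonine-containing y ions at +172.085 Da, and look for an alanine-free companion at +301.127 Da.

If the spectra are unusable, I will draw D-Glu first, mDAP second and D-Ala last, marked provisional. I cannot credit the cut to CD27L, because the cells brought their own hydrolases.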